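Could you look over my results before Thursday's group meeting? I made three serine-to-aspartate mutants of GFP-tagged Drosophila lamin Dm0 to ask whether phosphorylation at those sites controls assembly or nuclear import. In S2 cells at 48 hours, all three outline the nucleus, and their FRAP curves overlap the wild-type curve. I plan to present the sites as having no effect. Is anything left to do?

Hold that conclusion. Dm0 is farnesylated, and membrane attachment can make a defective mutant look normal in both location and mobility.

1. Block farnesylation in wild type and all three mutants by changing the CaaX cysteine to serine.
2. Express all eight constructs at similar levels in S2 cells.
3. Score localization at 24 and 48 hours, and bleach rim, nucleoplasm and cytoplasm separately.
4. Judge each mutant against wild type of the same background, since anchor loss itself weakens rim targeting.

Defects confined to unanchored mutants suggest compensation by the anchor. Evidence for masking is narrow, so test each site.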